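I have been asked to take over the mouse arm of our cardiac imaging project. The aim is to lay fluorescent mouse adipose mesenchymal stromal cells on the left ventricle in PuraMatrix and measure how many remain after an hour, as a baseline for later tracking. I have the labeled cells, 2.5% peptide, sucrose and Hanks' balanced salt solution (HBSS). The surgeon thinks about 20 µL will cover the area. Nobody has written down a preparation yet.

Above all, I must let the peptide meet the cells while it is still acidic. Correcting it with NaOH would create clumps and increase cell death. Sonicating those clumps would restore survival, but the material would come off the heart within the very hour I am measuring. It probably coheres only if it finishes assembling on the tissue.

The unadjusted mixture will be at pH 4–5. Several kinds of stromal cell tolerate that for an hour, but the recipe is meant for rat hearts, and I cannot assume it suits mouse adipose cells. I will need a pilot.

My other main choice is peptide strength. The useful range is 0.8–1.0%, with poor hold below it and rapid loss of viability at 1.2% or above. I will start at 1.0% and make 80 µL for easy pipetting.

1. I sonicate the original stock to reduce its viscosity.
2. I multiply final volume by target concentration and divide by stock concentration: 80 × 1.0 ÷ 2.5 = 32 µL.
3. I add 8 µL of 50% sucrose, giving 40 µL at 10% sucrose without starting gelation.
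4. I resuspend a million cells in 40 µL of HBSS.
5. With the ventricle exposed, I gently combine the portions. Salt starts the setting, but I can pipette for twenty minutes or more.
6. I dot 20 µL over the target, delivering about 250,000 cells.

For the pilot, I will try 0.8%, 0.9% and 1.0%, counting stained dead cells against saline at 10 and 60 minutes. Any mixture whose 20 µL drop runs during five minutes on a vertical slide is out. Passing on glass guarantees nothing, so I will then inspect hearts for fluorescence after an hour of beating in a closed chest. If I also measure donor DNA, I must remember that it cannot tell me whether the cells are alive.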